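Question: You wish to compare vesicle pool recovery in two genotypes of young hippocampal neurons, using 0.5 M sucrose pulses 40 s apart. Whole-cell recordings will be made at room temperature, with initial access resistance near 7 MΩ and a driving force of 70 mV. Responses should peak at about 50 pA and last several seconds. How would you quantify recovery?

Model answer: The stimulus acts on a cell that is also part of the measuring circuit, so it could change the recording as well as release. Sucrose can roughly double access resistance by the second pulse, making recovery appear poorer. For this to matter, however, current multiplied by resistance must consume an appreciable share of the driving force.

Here, even at 14 MΩ, 50 pA produces an error of only 0.7 mV, or 1% of the total. The ordinary analysis is therefore adequate, with no correction. Subtract the steady-state current, integrate each transient, and divide the second charge by the first. Compare these ratios between genotypes as recovery at 40 s.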